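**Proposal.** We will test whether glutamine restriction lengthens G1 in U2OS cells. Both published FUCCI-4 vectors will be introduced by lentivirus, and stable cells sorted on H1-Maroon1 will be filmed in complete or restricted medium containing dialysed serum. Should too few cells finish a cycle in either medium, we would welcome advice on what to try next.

**Review.** Before extending the movies, notice that both arms carry a tag embedded in the machinery under study. A tracer can take part in the process it reports, leaving no undisturbed control. In yeast, a tagged fragment used to follow prion aggregates can erase a mutation's effect on their size, possibly by attracting proteins that break them up. Giving both strains a tracer does not cancel its influence.

Your candidate is the histone fusion. Stable lentiviral H1-Maroon1 can impair U2OS proliferation, although the evidence is narrow and chromatin disturbance is only a proposed explanation. Your baseline could therefore be too slow, and the response to glutamine might not represent ordinary U2OS cells.

I would rebuild without it, preferably from the outset. Excise H1-Maroon1 from the SLBP plasmid with EcoRI after checking the sites, then religate and sequence before packaging. Geminin, Cdt1 and SLBP suffice for G1, S and G2. Add separate neomycin and hygromycin resistance cassettes for selection. When sorting, reject Geminin-low cells with the strongest Cdt1 and SLBP, since these are often quiescent or senescent and would also reduce completed cycles. Confirm parental growth rates before restricting glutamine.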